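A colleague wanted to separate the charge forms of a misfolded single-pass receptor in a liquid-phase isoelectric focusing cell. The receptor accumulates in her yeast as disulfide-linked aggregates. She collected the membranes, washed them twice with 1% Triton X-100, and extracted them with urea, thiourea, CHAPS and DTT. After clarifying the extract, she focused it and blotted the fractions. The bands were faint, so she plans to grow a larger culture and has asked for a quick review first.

The receptor has a membrane anchor, and it met Triton before extraction. Triton can enlarge such aggregates until reducing focusing buffer no longer dissolves them, so her target may have left with the clarification pellet, whatever instrument followed. Before scaling up, she should prepare fresh membranes without detergent and mix them directly with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. Evidence for this effect is limited, so she should spin washed and unwashed extracts and blot equal proportions of each pellet and supernatant.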